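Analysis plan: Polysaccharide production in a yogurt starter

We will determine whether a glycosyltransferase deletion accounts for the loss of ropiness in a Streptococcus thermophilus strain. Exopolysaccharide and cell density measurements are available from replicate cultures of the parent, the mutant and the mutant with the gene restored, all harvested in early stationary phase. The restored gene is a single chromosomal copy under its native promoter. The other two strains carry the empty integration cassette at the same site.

Rescue will be judged by direct comparison of the three strains. Excess transferase can disguise complementation when a gene is strongly induced from a multicopy plasmid. Here one copy is expressed from its own promoter, so no inducer series or wild-type overexpression control is needed. Using polysaccharide per cell density, we will report 100 × (restored − mutant)/(parent − mutant), with uncertainty estimated from independent cultures. Recovery close to the parent will support attributing the defect to the deletion.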